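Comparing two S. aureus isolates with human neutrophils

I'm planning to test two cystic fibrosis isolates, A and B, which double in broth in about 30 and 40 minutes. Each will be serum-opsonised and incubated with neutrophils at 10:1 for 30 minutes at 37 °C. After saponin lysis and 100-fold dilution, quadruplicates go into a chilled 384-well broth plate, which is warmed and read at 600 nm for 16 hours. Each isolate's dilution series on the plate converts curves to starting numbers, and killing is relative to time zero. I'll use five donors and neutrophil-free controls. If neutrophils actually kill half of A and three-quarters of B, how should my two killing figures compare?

A growth curve counts bacteria by the time they take to reach a set turbidity. Each halving of the starting number delays that point by one doubling time. Killing half of A therefore delays its curve by about 30 minutes, while killing three-quarters of B costs two doublings, or about 80 minutes.

Those delays would mislead if read against one shared standard, but each isolate has its own dilution series on the same plate. That accounts for its growth rate and its normal lag after chilling and warming. Could survivors of neutrophil attack recover more slowly than the standards? An extra lag of, say, ten minutes would raise the estimates to roughly 60% and 79%. To erase the difference, A would need a full extra half hour while B needed none, and nothing here suggests such lopsided recovery.

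You should get about 50% killing for A and 75% for B, allowing for donor and well scatter. B will correctly appear more susceptible, with about half the surviving fraction of A.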